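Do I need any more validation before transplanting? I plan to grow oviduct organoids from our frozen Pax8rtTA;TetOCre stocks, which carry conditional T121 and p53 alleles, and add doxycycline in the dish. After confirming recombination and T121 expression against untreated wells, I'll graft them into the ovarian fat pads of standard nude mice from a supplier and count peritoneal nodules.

Your organoid checks are enough. Extra tissues matter when the animal itself carries this driver and a cancer allele. In those mice, thymic epithelium recombines without induction even if the oviduct doesn't, which is thought to explain their fatal thymic enlargement with T121. There you would collect thymus with and without doxycycline.

Your recipients are ordinary nude mice with none of the transgenes, so their own tissues have nothing to recombine. All the engineered cells come from the cultures you are testing. Confirm those as planned and go ahead with the grafts.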